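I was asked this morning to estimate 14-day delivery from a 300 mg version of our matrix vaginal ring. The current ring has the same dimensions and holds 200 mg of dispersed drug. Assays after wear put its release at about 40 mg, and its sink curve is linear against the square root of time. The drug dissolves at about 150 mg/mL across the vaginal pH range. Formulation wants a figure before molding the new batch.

A quick proportional estimate of 60 mg would be too high, because release from a dispersed-drug matrix grows roughly with the square root of loading. Before using that rule, I should make sure that the matrix really controls delivery.

It can lose control when a poorly soluble drug saturates the 0.5–0.75 mL of vaginal fluid. Extra loading then adds almost nothing, and each loading needs its own slowing factor from worn rings. But our drug dissolves at 150 mg/mL. Even half a milliliter could hold 75 mg, which exceeds the whole fortnight's release with no absorption at all. At an average of about 3 mg a day, the fluid will stay far from saturation. Ordinary matrix scaling is appropriate.

First, I will confirm that the new batch keeps the same polymer and drug particle size, and that both loadings are well above what dissolves in the polymer. The dimensions already match, and the straight line against root time supports diffusion control.

Second, I scale from the mass released during wear: new release = reference release × √(new loading/reference loading). That gives 40 × √(300/200), or about 49 mg over 14 days.

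Third, I get the approximate time course from M(t) = 49 × √(t/14), with t in days. About 35 mg should be out by the end of the first week.

Fourth, I check for depletion. The old ring gives up 20% of its content and the new one should give up about 16%, so neither comes close to running out.

Finally, once the batch exists, I will run both rings in the sink test and look for a root-time slope ratio near 1.22. A clear departure would suggest that the extra solid has changed the matrix. Routine assays after wear can check the estimate later.

I will send formulation a prediction of about 49 mg.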